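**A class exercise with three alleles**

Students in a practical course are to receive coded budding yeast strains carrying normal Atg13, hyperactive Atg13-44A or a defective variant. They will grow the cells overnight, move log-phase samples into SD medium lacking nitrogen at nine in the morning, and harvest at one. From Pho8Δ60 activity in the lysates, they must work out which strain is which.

Hyperactive alleles can be hard to recognize in nourished, dividing yeast, and that is when a hydroxyurea arrest is worth adding. This timetable, however, gives the cells four hours of nitrogen starvation. Division has largely stopped, and the conventional assay exposes excessive and deficient autophagy alike.

Have students subtract the reagent blank, divide by reaction time and protein content, and average their replicates. No drug treatment is required. They should assign the highest activity to the hyperactive allele, the lowest to the defective variant, and the intermediate value to normal Atg13.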